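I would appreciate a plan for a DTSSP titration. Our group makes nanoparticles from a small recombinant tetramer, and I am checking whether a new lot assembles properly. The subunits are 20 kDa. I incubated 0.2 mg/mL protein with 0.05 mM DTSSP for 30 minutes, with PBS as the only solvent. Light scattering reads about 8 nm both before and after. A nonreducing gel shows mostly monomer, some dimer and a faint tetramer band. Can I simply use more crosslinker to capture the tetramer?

Yes, raising the dose is the right next move. Extra DTSSP can drive size upward when it is present during ethanol desolvation, probably because it links molecules and clusters that the solvent has crowded together. Your reaction contains dilute, dissolved protein in PBS alone, so there is no desolvation for it to interfere with. The faint band most likely reflects incomplete crosslinking.

1. Keep the protein at 0.2 mg/mL, which is 10 µM in subunits. Make sure no Tris, glycine or reducing agent has carried over from purification, because amines consume the reagent and reductants cleave it.
2. Dissolve DTSSP immediately before use, since its reactive esters hydrolyze in water.
3. Set up reactions at 0, 0.05, 0.1, 0.25, 0.5 and 1 mM. Your first attempt was only a fivefold molar excess per subunit, and this series extends to a hundredfold.
4. Incubate all tubes for 30 minutes at room temperature.
5. Stop the reactions with 30 mM Tris, pH 7.4, for 15 minutes.
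6. Load equal amounts on a nonreducing SDS gel. Look for the 20 kDa band to give way to species near 40, 60 and 80 kDa, allowing for the irregular migration of crosslinked proteins.
7. Run a second set with 50 mM DTT on a separate gel. The bands should return to monomer as the linker's disulfide is cleaved.
8. Choose the lowest dose that gives a strong tetramer band with little material above it, and check that its light-scattering diameter remains near 8 nm.

As in any solution crosslinking experiment, repeat the chosen DTSSP concentration with severalfold less protein. Links within a stable tetramer should persist, while links from chance collisions should fade. If the ladder ends at four subunits and matches a trusted lot treated alongside it, you have good evidence that the new lot assembles correctly.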